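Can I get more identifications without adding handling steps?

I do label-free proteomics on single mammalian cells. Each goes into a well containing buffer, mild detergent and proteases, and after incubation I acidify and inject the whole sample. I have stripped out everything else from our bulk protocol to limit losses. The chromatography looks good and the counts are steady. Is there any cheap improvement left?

Put reduction back by including fresh DTT, starting at 1 mM, in your master mix. Stripping everything out leaves cysteine peptides disulfide-bonded or oxidized, so they escape identification. DTT frees the thiols during digestion, and prompt acidification to about pH 2 preserves them without alkylation. Keep samples cold and acidic until injection. Remove fixed carbamidomethylation from the search, or those peptides will stay invisible. Experience across labs is mixed, so split a plate of similarly sized cells between both recipes and check that cysteine-containing and total precursors rise without matching between runs.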